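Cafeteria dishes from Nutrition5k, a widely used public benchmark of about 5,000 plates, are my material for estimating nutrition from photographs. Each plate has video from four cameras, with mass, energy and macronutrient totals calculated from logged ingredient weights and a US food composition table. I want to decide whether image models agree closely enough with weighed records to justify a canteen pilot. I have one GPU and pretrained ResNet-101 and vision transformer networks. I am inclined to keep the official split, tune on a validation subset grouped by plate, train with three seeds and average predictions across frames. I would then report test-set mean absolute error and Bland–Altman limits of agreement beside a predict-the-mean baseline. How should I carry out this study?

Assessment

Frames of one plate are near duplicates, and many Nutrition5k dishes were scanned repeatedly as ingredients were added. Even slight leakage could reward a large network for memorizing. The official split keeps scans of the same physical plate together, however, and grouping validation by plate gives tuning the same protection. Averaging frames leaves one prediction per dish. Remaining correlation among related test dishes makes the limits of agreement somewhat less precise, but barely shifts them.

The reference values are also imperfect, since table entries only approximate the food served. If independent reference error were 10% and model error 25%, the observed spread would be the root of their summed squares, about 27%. That calculation assumes modest errors spread across all plates, however. Each total also depends on logged ingredient weights, where a misplaced decimal could turn 200 kilocalories into 2,000. Would a few such slips matter? Three errors of 1,800 among 600 test plates add about 16,000 to the variance. A true standard deviation of 80 kilocalories would become 150, nearly doubling the limits of agreement, while mean absolute error rose by only about 9. A useful model could be rejected because of half a percent of the records. Whether this benchmark contains such slips is only a suspicion until its records are inspected, but wide use does not exclude them.

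The study should proceed with the proposed split and training, preceded by a label audit in every partition. Trace extreme or inconsistent values to their ingredient weights and images, and repair or exclude only demonstrable errors, never judging by residual alone. Report results with both published and corrected labels, letting the latter decide the pilot. The sensitivity to gross errors is certain, although their impact here is not.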